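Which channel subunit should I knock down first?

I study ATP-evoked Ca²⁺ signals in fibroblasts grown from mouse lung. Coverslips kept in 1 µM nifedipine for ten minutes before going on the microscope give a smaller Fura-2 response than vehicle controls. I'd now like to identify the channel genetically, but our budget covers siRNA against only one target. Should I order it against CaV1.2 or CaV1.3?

Hold the order, because your result does not yet implicate either one. Nifedipine can trigger its own Ca²⁺ signal in lung fibroblasts, and yours would have started before imaging began. If Ca²⁺ stayed high, you subtracted a larger baseline. If it recovered, the stores may still have been low when ATP arrived. You could get your result in cells with no L-type channels at all. This effect rests on little evidence and may not occur in every culture, but checking is cheaper than a knockdown.

Start by depolarising the cells with saline in which about 50 mM KCl replaces the same amount of NaCl. Follow with ATP to show that they can respond. If only ATP works, neither subunit is a promising target.

If potassium does produce entry, watch what happens during those missing ten minutes. Mount an untreated coverslip, record for two minutes, and continue recording as 1 µM nifedipine flows in for the full period. Do the same with vehicle. The drug is sensitive to UV, so shield its reservoir and limit exposure to a short ratio pair every 5–10 seconds.

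Take each cell's background-corrected 340/380 ratio and subtract its pre-drug average. Look for an increase larger than noise and vehicle, with 340 nm brightening as 380 nm dims.

If you find one, your existing comparison cannot guide the purchase, and subtracting a drug-only trace won't rescue it because the cells' state may have changed. Try a blocker from another chemical class, again checking it alone. Nickel is too unselective to settle this.

If you find none, add ATP with the drug still flowing and compare peak and plateau against that day's vehicle runs, with one value per coverslip.

Buy the siRNA once a blocker that does nothing alone cuts both potassium and ATP responses, and choose the subunit by expression. Otherwise, pursue store-operated or TRP entry with Ca²⁺ removal and add-back.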